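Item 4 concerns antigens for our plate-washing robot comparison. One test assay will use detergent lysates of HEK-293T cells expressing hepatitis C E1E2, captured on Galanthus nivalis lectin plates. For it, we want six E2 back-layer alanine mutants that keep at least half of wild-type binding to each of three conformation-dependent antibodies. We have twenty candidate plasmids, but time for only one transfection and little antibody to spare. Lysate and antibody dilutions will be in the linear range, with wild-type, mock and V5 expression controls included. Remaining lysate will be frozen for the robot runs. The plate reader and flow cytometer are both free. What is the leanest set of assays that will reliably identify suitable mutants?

These mutants only have to behave as antigens on lectin plates, so a lectin-capture ELISA measures the very property I need. The cytometer is free, but would it add anything? E1E2 is largely retained inside the cell, and staining it there would spend scarce antibody on protein in a state the robots will never encounter.

A weak signal could mean poor expression, poor capture, misfolding or loss of an antibody contact. That would matter if I were mapping epitopes, but here each is a fair reason to pass over a candidate. V5 will show which lysates simply contain little protein, although dividing by it could flatter a mutant whose actual signal is too low to use. I would select on mock-subtracted binding at matched lysate dilution.

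False passes seem less likely. The lectin also captures misfolded E2, but conformation-dependent antibodies should largely ignore it. Saturation could disguise a real loss, but the dilutions are in the linear range, and mock lysate covers host glycoprotein background. One transfection cannot tell me how reproducible expression is, yet I am qualifying the same batch the robots will use, so that hardly matters.

That leaves freezing, which risks changing a marginally stable mutant between selection and use. Screening a thawed aliquot covers this without extra wells. Twenty mutants plus wild type and mock, in duplicate, come to 44 wells per antibody.

I will run one lectin-capture ELISA in duplicate with the three antibodies and planned controls, without flow cytometry. I will freeze all lysates in single-use aliquots, screen a thawed set, and take the six best that reach half of mock-subtracted wild-type binding with every antibody. I am confident this will identify suitable mutants, though I cannot be sure six will qualify.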